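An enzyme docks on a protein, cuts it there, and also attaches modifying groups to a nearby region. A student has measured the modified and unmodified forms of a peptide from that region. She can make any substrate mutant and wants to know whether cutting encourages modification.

Why might a conservative cleavage-site substitution mislead her? The enzyme can still dock and may become trapped, lowering modification even if cutting is irrelevant. This is only a possibility for her enzyme, so she should compare binding with cofactor present.

What should she build? She should mutate the docking residues, sparing the cleavage site, and confirm with a whole-site deletion. Both must resist cutting, and the modified region must recruit enzyme independently.

What would show that cutting matters little? Both constructs would match wild-type precursor and product in their modified fractions.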